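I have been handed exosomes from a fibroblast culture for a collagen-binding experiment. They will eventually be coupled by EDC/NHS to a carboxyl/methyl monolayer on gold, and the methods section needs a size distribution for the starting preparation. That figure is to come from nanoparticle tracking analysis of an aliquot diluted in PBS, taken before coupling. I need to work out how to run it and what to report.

Most people would simply dilute the aliquot, record the tracks and report the distribution, and that is right here.

The gold chip gave me a moment's pause. When some exosomes are sized by liquid AFM on that monolayer, their volume-equivalent diameter is roughly half the value on poly-L-lysine/glutaraldehyde mica. If my sizes were coming from attached particles, I would start with the mica. But my aliquot never touches the chip. Tracking infers size from the Brownian motion of free particles, and a coupling step performed later cannot affect that measurement.

So I need only the ordinary precautions. I will check the instrument with size-standard beads, run filtered PBS as a blank, and dilute into the recommended concentration range. I will enter the correct temperature and viscosity and record several videos at fixed camera and detection settings. The result will be described as the hydrodynamic diameter distribution of the starting suspension.

I will run the tracking as requested and keep the gold chips for the binding experiment.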